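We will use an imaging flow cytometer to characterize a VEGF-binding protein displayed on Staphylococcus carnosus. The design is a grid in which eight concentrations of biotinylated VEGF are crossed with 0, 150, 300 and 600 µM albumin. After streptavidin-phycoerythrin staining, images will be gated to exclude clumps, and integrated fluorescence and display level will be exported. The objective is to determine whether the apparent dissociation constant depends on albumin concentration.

The complete grid will also be run with a structurally unrelated VEGF binder that lacks albumin affinity. Albumin in this range can make target-binding cells brighter without shifting non-binders, which could imitate tighter binding or mask competition. Parental-scaffold and irrelevant-binder wells will monitor nonspecific staining, but subtracting them cannot correct this. The display tag will be checked for albumin binding beforehand.

After background subtraction and display normalization, each protein's signal will be fitted at each albumin level to S = Smax × T/(T + Kd), where T is free VEGF. Every curve will have its own plateau, Smax, because a shared plateau could turn extra brightness into a falsely low Kd.

We will then compare changes in both parameters between candidate and reference. Higher plateaus with stable Kd values will be reported as retained binding. A Kd increase confined to the candidate will suggest competition. A shift common to both will be treated as a possible assay effect pending independent kinetics.

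The brightening is sparsely documented and unexplained, so its magnitude will be taken from our own reference grid.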